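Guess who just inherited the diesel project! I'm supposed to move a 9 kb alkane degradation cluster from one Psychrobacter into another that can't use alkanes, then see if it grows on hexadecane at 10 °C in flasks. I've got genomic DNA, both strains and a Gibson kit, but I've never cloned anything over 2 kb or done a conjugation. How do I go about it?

I'd assemble the cluster in E. coli on a mobilizable plasmid, then mate it in. Start with a shuttle vector carrying a native Psychrobacter replicon, since the usual broad host range choice, pBBR1, may not replicate. That varies between strains and labs, so mate the empty vector into your recipient and recover it intact before cloning. RSF1010 is another option, with mini-Tn7 as the fallback.

- Check that you have the hydroxylase, its electron transfer partners and any regulator, and keep the native promoters.
- Amplify three 3 kb pieces with a high-fidelity polymerase and 30 to 40 bp overlaps. Assemble equimolar with vector for an hour at 50 °C, transform DH10B, grow at 30 °C and sequence the whole plasmid.
- Move it into the donor WM3064, which needs 0.3 mM diaminopimelate (DAP). Mix washed donor and recipient 1:1 and spot on DAP agar overnight at 20 to 25 °C.
- Select at 20 °C without DAP, using an antibiotic concentration that stops the recipient. Plate each parent alone too, then restreak and PCR your colonies.
- Inoculate washed cells into mineral medium with 0.1 to 0.5% hexadecane, in triplicate. Include empty vector, source strain and no-carbon controls. At the end, check what fraction of colonies is still resistant, since plasmid loss could explain poor growth.

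Hexadecane freezes at about 18 °C, so it will be solid in your flasks and growth may take weeks. Run a 20 °C set too, plus tetradecane at 10 °C, which stays liquid. Follow protein or colony counts, because alkane particles distort OD.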